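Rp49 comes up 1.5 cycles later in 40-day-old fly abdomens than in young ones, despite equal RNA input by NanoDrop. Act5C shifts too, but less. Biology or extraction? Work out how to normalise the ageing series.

Probably some of each. The shared shift suggests less amplifiable mRNA per nanogram, while the extra Rp49 shift may be biological, since ribosomal protein transcripts often decline with age. In females, ovary regression also changes the tissue mix. Your 1.5 cycles is nearly threefold, so Rp49 alone could create apparent upregulation.

1. Check input first. NanoDrop also counts DNA and degraded RNA, and contaminants such as uric acid distort it. DNase-treat, clean up, remeasure by Qubit and check integrity, remembering that fly 28S normally splits. If the gap closes, it was technical.

2. Test inhibition by adding equal foreign RNA spikes before reverse transcription. A late spike in old samples calls for repurification or less input. Equal spikes with intact, accurately measured RNA point to biology.

3. Compare Rp49, Act5C, eIF1A, αTub84B, Tbp and SdhA across all ages, using at least four pools of ten same-sex abdomens per age. Rank them with NormFinder and normalise to the mean Ct of the best three, ideally drifting under half a cycle.

4. If everything drifts, spike the lysis buffer for a fixed number of abdomens and report expression per abdomen. If ovaries are responsible, use dissected carcasses.

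Freeze each time point and extract in mixed-age batches, so that extraction day cannot masquerade as age.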